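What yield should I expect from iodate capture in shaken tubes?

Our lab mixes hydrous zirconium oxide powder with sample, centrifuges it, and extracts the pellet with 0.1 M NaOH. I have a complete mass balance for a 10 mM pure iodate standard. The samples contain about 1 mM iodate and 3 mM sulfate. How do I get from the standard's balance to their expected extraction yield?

Measure it again in the sample matrix. Concentrated pure iodate leaves an unextractable portion that mostly vanishes with weaker, sulfate-containing solutions, possibly because sulfate competes for irreversible sites too. Neither your standard's percentage loss nor its loss per gram applies.

Equilibrate fresh powder with sample and calculate bound iodate as concentration decrease times volume. Rinse briefly, extract with successive portions of 0.1 M NaOH until release stops, and divide the total extracted by the amount bound. Expect less binding and nearly full release, but check the pellet for iodine, since that expectation comes from columns.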